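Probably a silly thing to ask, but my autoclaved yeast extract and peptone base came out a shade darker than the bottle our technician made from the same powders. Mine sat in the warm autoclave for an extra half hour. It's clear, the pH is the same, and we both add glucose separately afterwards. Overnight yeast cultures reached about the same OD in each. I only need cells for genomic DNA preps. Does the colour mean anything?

Nothing that matters for your preps, so go ahead and use it. The extra heat just caused a little more browning between amino acids and the small amount of carbohydrate in the powders. With clear medium, the same pH and the same growth, there's no reason to expect any difference in DNA yield or quality.

If you'd like the next bottle to match, take it out as soon as the autoclave is safe to open.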